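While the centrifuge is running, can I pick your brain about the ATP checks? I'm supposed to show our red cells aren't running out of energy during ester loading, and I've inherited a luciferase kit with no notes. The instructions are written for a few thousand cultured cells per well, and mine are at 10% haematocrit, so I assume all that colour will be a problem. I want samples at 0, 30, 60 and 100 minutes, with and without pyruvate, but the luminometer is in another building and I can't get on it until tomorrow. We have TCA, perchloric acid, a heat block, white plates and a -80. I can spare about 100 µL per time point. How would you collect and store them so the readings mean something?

I'd quench in TCA and freeze the extracts, which stops metabolism and removes the haemoglobin colour.

At each time point, mix the suspension and pipette 50 µL into 200 µL of ice-cold 6% TCA. Vortex, ice for 10 minutes, spin cold at 13,000 g for 5 minutes, and store the supernatant at -80. Perchloric acid also works, but needs neutralising.

Tomorrow, dilute 1:200 in 100 mM Tris-acetate, pH 7.8, so the acid won't inhibit luciferase. Healthy human cells should give roughly 100 to 150 nM. Read triplicates in white plates against 10 to 1,000 nM ATP standards in matching TCA, spiking one extract to check recovery.

Use the leftover suspension to normalise to haemoglobin. If you can, include a DMSO-only control to separate the ester's effect from the incubation's.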